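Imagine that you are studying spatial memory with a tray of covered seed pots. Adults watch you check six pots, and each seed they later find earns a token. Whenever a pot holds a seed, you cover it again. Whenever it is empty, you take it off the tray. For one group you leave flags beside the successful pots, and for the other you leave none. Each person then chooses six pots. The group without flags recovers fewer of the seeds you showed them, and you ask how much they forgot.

Can we trust the group averages here? Think about when they mislead us. If learners can repeat a demonstrator's failures, taking away the visible record may lead a minority to reproduce the entire performance. Those learners waste choices on places they remember perfectly well, and you must identify them individually before blaming memory.

Now look at what happened to your empty pots. You took them away. Nobody in either group can spend a choice on a demonstrated failure, and someone determined to retrace your movements can only revisit the pots with seeds. That person would recover every seed you revealed. The urge to copy therefore cannot produce the deficit we are discussing.

So we proceed in the standard way. For each participant, divide the demonstrated seeds recovered by the total demonstrated. Average those proportions within each group, and estimate the difference with its confidence interval, treating the person as the unit of analysis. It is reasonable to read that difference as the price of holding the locations in mind.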